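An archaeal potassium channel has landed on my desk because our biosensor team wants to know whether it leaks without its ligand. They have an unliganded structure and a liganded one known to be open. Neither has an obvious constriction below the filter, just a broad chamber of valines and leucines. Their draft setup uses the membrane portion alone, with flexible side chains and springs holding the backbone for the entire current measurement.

Those springs stay on around a broad, oily chamber, and that worries me. They could manufacture a leak by blocking the small helix movement that drives water out. Flexible side chains will not compensate. I will use springs for about 50 ns to wet each structure, then discard them for good. After at least 200 ns without voltage, and once shape and hydration are steady, I will count crossings in replicas at 300 mV. I will consider the relaxed unliganded pore non-conducting only if it is much drier and carries far less current than the identically treated open one.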